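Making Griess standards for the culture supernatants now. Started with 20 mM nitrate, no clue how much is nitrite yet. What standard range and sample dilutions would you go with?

I'd make sodium nitrite standards at 0, 1.56, 3.13, 6.25, 12.5, 25, 50 and 100 µM, and run each supernatant at 1:10, 1:100 and 1:500. Complete conversion would give 20 mM nitrite, which becomes 40 µM at 1:500, so that covers your worst case. Add an undiluted well if you care about levels below about 20 µM.

For the top standard, dilute a 100 mM stock (69 mg in 10 mL) 1:1,000 in two steps, then make twofold dilutions. Water is fine for highly diluted samples, but match the medium concentration for undiluted or 1:10 ones. Include uninoculated nitrate medium as a background control.

Spin out the cells promptly and run duplicates. With a two-part reagent, mix 50 µL sample with 50 µL sulfanilamide, wait 5 to 10 minutes in the dark, then add 50 µL NED. Read at 540 nm after another 10 minutes, using dilutions that fall within the curve and agree after correction.

Very high nitrite can turn the reaction yellowish or brown and read falsely low, so trust the more dilute wells if they disagree. If everything is blank, the nitrate may be untouched or already reduced beyond nitrite. A pinch of zinc dust in a spare reaction will turn it pink if nitrate remains.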